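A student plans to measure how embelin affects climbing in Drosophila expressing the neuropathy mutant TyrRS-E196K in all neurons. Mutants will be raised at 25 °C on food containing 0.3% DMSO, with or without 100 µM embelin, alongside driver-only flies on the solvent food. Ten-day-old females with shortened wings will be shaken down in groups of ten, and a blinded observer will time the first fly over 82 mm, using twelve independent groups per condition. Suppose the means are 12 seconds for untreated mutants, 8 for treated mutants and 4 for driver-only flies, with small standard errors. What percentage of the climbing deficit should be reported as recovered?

The stopwatch records how quickly the best climber in each group starts moving and covers 82 mm. It therefore responds to arousal and general vigour as well as to nerve function, and it describes the fastest flies rather than the average fly. The same rule applies in every condition, so the comparison is fair.

Could faster climbing appear without any rescue? DMSO cannot explain it, because all three groups receive the same amount. Embelin itself might stimulate movement, and no driver-only group receives it. To account for the whole result, however, it would have to cut climbing time by a third, equivalent to a 50% rise in speed. Healthy flies would then finish in about 2.7 seconds if affected proportionally. That is a large effect for chronic feeding in flies already startled into climbing, and nothing given suggests it. Without rescue, treated mutants would most likely stay near 12 seconds. Driver-only flies on embelin would support a claim of specificity, but are not needed to calculate the improvement.

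The scale also needs naming, because time and speed are reciprocal. Converting the mean times gives roughly 6.8, 10.3 and 20.5 mm per second, or 25% recovery in speed. Time is the planned and measured outcome, so it is the appropriate basis here.

The deficit is 12 − 4 = 8 seconds, and treatment removes 12 − 8 = 4 seconds. The student should report that embelin recovered 50% of the deficit in first-fly climbing time, giving the three means alongside.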